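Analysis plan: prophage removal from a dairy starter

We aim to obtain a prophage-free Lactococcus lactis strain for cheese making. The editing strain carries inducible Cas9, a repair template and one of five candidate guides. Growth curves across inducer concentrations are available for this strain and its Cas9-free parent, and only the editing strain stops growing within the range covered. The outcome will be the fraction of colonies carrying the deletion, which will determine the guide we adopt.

Guides will be judged after one generation of strong induction. Using only the highest dose compatible with growth could wrongly eliminate weaker guides, because that dose reflects tolerance of sustained Cas9 expression. A much larger dose can be survivable when it is soon withdrawn.

Cultures grown with selection and without inducer will be washed and exposed to three, five or seven times the arresting concentration, excluding any dose the parent cannot tolerate. Selection for markers lost through repair will be dropped. After one generation, cells will be plated on inducer-free agar.

For each condition, we will report survival relative to an uninduced control and confirmed deletions divided by colonies screened. Confirmation will require PCR from outside the homology arms and sequencing. We will select the highest-frequency condition that supplies enough colonies, aiming for 300 per guide to give a 95% chance of detecting a 1% event. Negative screens will be reported as upper bounds of about 3/n for n colonies.

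The rationale rests on sparse evidence from another species, so a prolonged, mild induction will be included to check whether pulsing helps here.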